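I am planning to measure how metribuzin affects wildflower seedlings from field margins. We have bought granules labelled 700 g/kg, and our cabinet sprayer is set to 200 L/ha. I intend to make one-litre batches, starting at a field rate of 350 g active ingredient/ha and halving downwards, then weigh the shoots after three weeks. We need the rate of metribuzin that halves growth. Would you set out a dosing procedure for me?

Put your greatest effort into finding out what the granules contain. Commercial products are often within about a tenth of the label, but some are a quarter under or more than a third over. Weak granules would make metribuzin look safer, and strong ones would exaggerate its effect, while your balance and sprayer appeared perfect. Evidence for those sizes is limited, so measure your own pack.

1. Before spraying, take three representative portions, even if the pack is sealed and in date. Have them analysed by validated liquid or gas chromatography against a certified standard. Check recovery and agreement, and repeat unexpected results.

2. Calculate product mass (g) as 1000 × R × V ÷ (D × C), where R is the target in g/ha, V the batch in litres, D the deposit in L/ha and C the measured content in g/kg. If C were 625, your top batch would need 2.80 g, whereas the label suggests 2.50 g.

3. Stir each solution and sample it for analysis as you load it. If it departs from the expected concentration, look for settling, degradation, or mistakes in mixing or assay.

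4. Spray preweighed discs at plant height before, during and after each series, and reweigh them at once. For a dilute aqueous spray, 1 mg/cm² is about 100 L/ha.

5. Multiply measured concentration (g/L) by measured deposit (L/ha). Fit shoot weight against these delivered rates, and confirm that the highest reaches 350 g/ha.

6. If the analyst cannot start immediately, freeze aliquots with spiked stability controls and correct the rates later.

7. If no analysis is possible, ask for a certificate of analysis for your lot, state that rates are nominal and add a higher rate to cover a possible shortfall.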